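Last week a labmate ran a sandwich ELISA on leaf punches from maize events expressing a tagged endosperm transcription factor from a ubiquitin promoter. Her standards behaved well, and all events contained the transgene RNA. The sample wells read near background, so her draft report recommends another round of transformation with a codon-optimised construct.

**Review:** Assay developing endosperm before rebuilding anything. Even with constant transcription, a regulator can be degraded in foliage yet build up in its home tissue, and good standards cannot reveal that. This remains a hypothesis for her protein. She should harvest kernels when native expression peaks, test them beside leaves and nontransgenic equivalents, and compare events wherever signal is dependable. She should also assay living leaf protoplasts from these events after zero, two and four hours in 50 µM MG132 or solvent alone. Signal requiring the inhibitor would suggest proteasomal loss.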